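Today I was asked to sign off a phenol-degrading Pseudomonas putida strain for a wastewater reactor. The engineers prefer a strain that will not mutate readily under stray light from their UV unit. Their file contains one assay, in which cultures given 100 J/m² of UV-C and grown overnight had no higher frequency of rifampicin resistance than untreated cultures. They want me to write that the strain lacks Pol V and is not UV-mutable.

I cannot sign yet, because that exposure may have killed the cells that would have become mutants. Even pseudomonads with multiple Pol V operons can be UV-sensitive, and an apparent nonresponder may show tenfold induction or more near 5 J/m².

I will test 0, 2, 5, 10, 20 and 100 J/m², count survivors at once, regrow in darkness, and divide each dose's median mutant frequency by the untreated median. Few strains underpin this range, so I will extend it downward if the smallest dose responds best. Meanwhile, the file is inconclusive.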